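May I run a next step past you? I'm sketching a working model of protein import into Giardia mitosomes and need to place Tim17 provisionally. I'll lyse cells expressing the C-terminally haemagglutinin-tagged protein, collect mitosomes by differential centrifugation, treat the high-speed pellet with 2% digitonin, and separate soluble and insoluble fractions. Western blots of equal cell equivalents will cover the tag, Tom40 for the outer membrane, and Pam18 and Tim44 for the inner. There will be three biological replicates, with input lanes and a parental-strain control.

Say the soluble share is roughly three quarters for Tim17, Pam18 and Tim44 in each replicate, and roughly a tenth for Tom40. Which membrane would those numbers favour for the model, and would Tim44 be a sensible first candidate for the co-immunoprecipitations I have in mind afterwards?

Let's follow the tagged protein. The high-speed pellet collects endoplasmic reticulum and other vesicles along with mitosomes, so mistargeted Tim17 could also end up in our digitonin supernatant. But most of it would have to be misplaced, and then happen to match both inner markers, to mislead us. That seems unlikely, and immunofluorescence would check it easily.

Next, digitonin sorts proteins by extractability. We might expect the outer membrane to dissolve first, as in mammalian mitochondria at low doses, but we're using 2% and our markers show what happens here: Tom40 mostly stays behind. Could it be an unusually resistant complex in an otherwise dissolved outer membrane? Possibly, and Tim44, being peripheral, could be released without its membrane dissolving. That keeps this short of proof, but Tim17 also tracks membrane-anchored Pam18, and its family normally sits in the inner membrane. Three quarters against a tenth is far beyond ordinary pellet carryover.

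So we place Tim17 provisionally in the inner membrane. Tim44 is a sensible first candidate, since it normally couples the translocase to the import motor and both proteins are available in the extract. Shared solubility doesn't establish binding, so we test that from the digitonin supernatant, with the parental strain as background.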